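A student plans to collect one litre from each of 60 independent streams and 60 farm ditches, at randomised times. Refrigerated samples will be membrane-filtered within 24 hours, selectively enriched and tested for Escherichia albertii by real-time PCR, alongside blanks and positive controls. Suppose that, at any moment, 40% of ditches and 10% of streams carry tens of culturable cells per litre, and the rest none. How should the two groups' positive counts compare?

Let's start with what the instrument sees. Fluorescence rises when the target DNA is amplified, and after enrichment that DNA comes mainly from cells that were caught on the filter and then multiplied. We are essentially asking whether each bottle contained at least one cell able to grow.

Moving water gives us pause, because a bottle could catch or miss a passing pulse. But our 40% and 10% already describe the fraction of sites carrying cells at any moment. With independent sites and randomised times, each bottle is a fair draw from those fractions. Pulses change which sites test positive without changing the expected totals. They would matter if we wanted to declare a particular stream permanently clean.

Could something hide the signal? Ditch water may bring more sediment, competing bacteria and PCR inhibitors. Yet with tens of cells per litre, an empty bottle is very unlikely. If we start with 20 cells and only a quarter grow, the chance of getting none is under 1%. Enrichment then supplies abundant target, and only a little broth reaches the PCR. To erase the contrast, we would have to miss three quarters of positive ditches while missing no streams, which is implausible provided the whole litre is filtered.

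Now let's imagine that no E. albertii were present. We should see essentially no positives in either group. Related bacteria should not amplify in a species-specific assay, stray DNA from dead cells does not multiply in broth, and the blanks watch for contamination. None of these is likely to create a fourfold difference.

So we expect about 24 positive ditches and 6 positive streams. Ordinary sampling variation gives rough ranges of 17 to 31 and 2 to 11, respectively. The exact ratio will wobble, but the ditches should come out clearly higher, at around four times the stream count.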